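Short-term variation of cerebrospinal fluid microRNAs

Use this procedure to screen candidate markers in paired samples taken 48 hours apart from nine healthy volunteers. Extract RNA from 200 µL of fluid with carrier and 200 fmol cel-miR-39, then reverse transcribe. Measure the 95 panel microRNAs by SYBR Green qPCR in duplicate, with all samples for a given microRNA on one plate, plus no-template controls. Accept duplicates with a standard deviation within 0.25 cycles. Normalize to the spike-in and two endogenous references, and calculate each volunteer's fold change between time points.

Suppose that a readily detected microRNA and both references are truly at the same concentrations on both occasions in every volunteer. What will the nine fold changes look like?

Let's start from a true ratio of one and ask what could treat a volunteer's two samples differently. Tube walls and extraction can lose some of the scarce RNA, but the carrier limits that, and shared losses largely cancel on normalization. Carrier or residual solvent might inhibit the enzymes, but the amounts should be similar at both visits. SYBR Green also reports primer dimers, although these should contribute little to a readily detected target with clean no-template controls.

The spike deserves a closer look, because 200 fmol is about 10¹¹ molecules. Could it crowd out reverse transcription? It amounts to only about 1.4 ng of RNA, well within ordinary reaction capacity, and both samples receive the same dose. It may amplify early enough to disturb automatic baseline fitting, so we should inspect its curves and dilute the cDNA for that assay if needed. With three equally weighted normalizers, even a 0.3-cycle spike error would move our result by only 0.1 cycle, or about 7%.

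Then we have pipetting and run errors. A false twofold change needs a whole cycle of differential error. Keeping all samples for each microRNA on one plate makes plate-wide offsets cancel between visits, even when the references are on other plates. Duplicates catch most single-well slips. They miss upstream mistakes, but normalization absorbs much of those, and an uncorrected mishap would usually give an isolated outlier.

So we expect nine fold changes clustered around one, or zero on a log2 scale, with no consistent direction. Allowing roughly 0.2–0.3 cycles of combined technical SD, most should lie between about 0.8 and 1.25, with perhaps one or two slightly outside. This microRNA should correctly appear stable, with the remaining scatter reflecting the precision of the assay.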